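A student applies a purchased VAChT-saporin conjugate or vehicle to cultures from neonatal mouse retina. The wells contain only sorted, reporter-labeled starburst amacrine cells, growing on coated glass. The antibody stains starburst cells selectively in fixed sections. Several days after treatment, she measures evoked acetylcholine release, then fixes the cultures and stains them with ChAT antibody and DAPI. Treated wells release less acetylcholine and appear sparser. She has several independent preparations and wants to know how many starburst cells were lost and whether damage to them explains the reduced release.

Question 1. When is it unsafe to attribute an immunotoxin's effect to its intended target, and does that concern apply here?

Answer. It is unsafe when other cell classes are exposed and could influence the measurement. An antibody's staining pattern shows where it binds after fixation, whereas death depends on what living cells take up and tolerate. In an injected eye, horizontal cells can suffer as much as starburst cells, so one would examine all layers in vertical sections with calretinin or calbindin. These wells, however, hold sorted starburst cells alone. There are no horizontal cells or other classes to lose, and the ordinary count of target cells is the right analysis.

Question 2. How should she measure the loss?

Answer. She should first code the coverslips to hide their treatment and sample fields in the same pattern on each. Next, she counts ChAT-positive cells with intact nuclei and divides by the area sampled. The DAPI count tells her whether cells have actually disappeared or merely express less ChAT. She then averages fields within wells, and wells within each condition of a preparation. For each preparation, loss equals 1 − (treated density / vehicle density). Finally, she reports the mean loss with a confidence interval, using independent preparations as replicates.

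Question 3. What may she conclude about acetylcholine release?

Answer. She calculates its decline in the same way, as 1 − (treated release / vehicle release), and sets that beside the cell loss for each preparation. Similar fractions are consistent with fewer cells each releasing a normal amount. A larger decline in release would suggest that the survivors are also impaired. In either case, she can attribute a reproducible reduction to the conjugate's action on starburst cells in these cultures, and she needs no stains for additional retinal classes to do so.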